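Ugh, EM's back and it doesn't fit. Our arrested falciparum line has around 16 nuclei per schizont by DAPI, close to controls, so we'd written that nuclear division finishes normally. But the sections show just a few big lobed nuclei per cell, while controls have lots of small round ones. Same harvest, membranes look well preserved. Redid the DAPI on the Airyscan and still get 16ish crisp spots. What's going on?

Most likely both results are right: the genomes have separated into about 16 DNA masses, but these still share a few nuclear envelopes. Plasmodium segregates its chromosomes inside an intact envelope, and DAPI shows only chromatin, so each lobe of a large nucleus can give a crisp spot, even on the Airyscan. That would mean replication and chromosome segregation are largely intact while nuclear fission fails. I'd take out "nuclear division finishes normally" for now.

The main alternative is sectioning, since a thin section catches only some of the nuclei. But that applies equally to your controls, and it tends to make one lobed nucleus look like several small ones. With good preservation and normal controls, a fixation artefact is unlikely too. The other possibility is that the line is stalled or delayed at a normally transient stage, because the same harvest doesn't guarantee the same maturity.

The quickest check is in the images you have. Look for several chromatin regions inside one continuous double membrane, with nucleoplasm running through the necks. Score profile number, area and lobing blind in 30 to 50 schizonts per line. Several centriolar plaques on one large nucleus would support this, although two are normal in mitosis. Then ask for serial sections or tomography from the existing blocks. A few reconstructed cells could establish how many nuclei there really are.

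If you have Giemsa smears from that harvest, count nuclear bodies in about 100 schizonts per line. I'd expect fewer bodies than DAPI foci in the arrested line, and rough agreement in segmented controls. Giemsa can merge crowded nuclei, so treat this as supporting evidence.

To see envelopes in larger numbers, use expansion microscopy with BODIPY TR ceramide for membranes, NHS ester for plaques and a DNA stain, and count DNA masses per envelope. Up to about two would fit failure of just the last division, while more suggests earlier ones failed too. Compare tightly synchronised cultures, holding both with E64 to prevent egress, and sample again four to six hours later. Lobes that resolve suggest delay, while persistent ones support a block. Add GAP45, since the final nuclear divisions accompany segmentation and the two may be failing together.

Meanwhile, you could write: "Arrested schizonts contain near-normal numbers of DAPI foci, but EM shows fewer, enlarged, lobed nuclear profiles, consistent with incomplete karyokinesis."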